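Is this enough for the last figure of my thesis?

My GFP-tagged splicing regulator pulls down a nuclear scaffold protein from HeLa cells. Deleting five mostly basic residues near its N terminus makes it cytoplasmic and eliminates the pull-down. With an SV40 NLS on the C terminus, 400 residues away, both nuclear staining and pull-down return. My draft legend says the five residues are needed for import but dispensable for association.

For now, your legend should call their binding role unresolved. You removed one basic patch and supplied another, which might stand in for it in the complex. That explanation is untested, but chains fold and flex, so 400 residues of separation cannot exclude it.

Go back to the intact regulator, with no SV40 signal, and line the motif up with the four-residue core of a classical monopartite NLS. Importin depends on basic residues one, two and four, so mutate residue three alone. Make one alanine version and one gentler substitution, borrowing the residue from a poorly binding nuclear paralog if you have one. Image both, then run the pull-down beside wild type and the deletion.

A mutant that stays nuclear but loses the scaffold implicates the motif beyond import, despite your rescue, although it does not prove direct contact. If both still associate, the basic residues could be doing both jobs.

For extra support, convert each candidate NLS in the paralog into your motif and check that localization is unchanged. Gained association helps your case, while no gain says little.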